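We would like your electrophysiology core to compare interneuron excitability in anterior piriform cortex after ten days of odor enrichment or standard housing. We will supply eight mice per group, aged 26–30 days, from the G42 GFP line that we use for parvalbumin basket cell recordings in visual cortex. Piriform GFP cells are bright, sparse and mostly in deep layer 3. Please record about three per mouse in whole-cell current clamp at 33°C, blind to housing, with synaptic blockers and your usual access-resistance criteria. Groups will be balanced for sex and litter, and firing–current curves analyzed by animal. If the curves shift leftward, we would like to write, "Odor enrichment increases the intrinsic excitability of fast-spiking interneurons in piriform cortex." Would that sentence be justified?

The sentence requires that housing caused the shift, that the shift is intrinsic, and that the recorded cells are fast-spiking.

Blinding, balance for sex and litter, and analysis by animal support the first requirement. Synaptic blockers support the second by removing differences in ongoing fast synaptic input, while a common temperature and access criteria limit recording artifacts.

The third rests only on what G42 labels in visual cortex. GFP in this line is driven by a Gad1 transgene, so it does not directly report parvalbumin or firing type. Its restriction to a subset of interneurons depends on how that transgene happens to be regulated, which need not carry over from neocortex to three-layered paleocortex. Brightness says nothing about identity, and a sparse population in deep layer 3 could belong to several classes, including regular-spiking multipolar cells.

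This gap could change the conclusion. If the labeled cells are mostly another type, a real shift would be attributed to the wrong interneurons. If they are mixed, sampling three per mouse could shift the curves through differing proportions of cell types, especially if enrichment alters which cells express GFP, since Gad1 is regulated by activity.

The planned current steps can resolve the matter, provided they reach high firing rates. At 33°C, fast-spiking cells should show spike half-widths of roughly 0.5 ms or less, deep and rapid afterhyperpolarizations, and sustained high-frequency firing with little adaptation. Parvalbumin staining would be less direct, because the claim concerns firing type.

A leftward shift alone would therefore not justify the sentence. Before the sixteen mice are committed, piriform GFP cells should be recorded in a few standard-housed animals and tested against fast-spiking criteria fixed in advance. If they qualify, the comparison can proceed with those criteria applied blind to every cell, and a shift would support the proposed wording. Otherwise, the claim must be limited to "G42 GFP-positive interneurons in anterior piriform cortex," with their firing types reported for each group.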